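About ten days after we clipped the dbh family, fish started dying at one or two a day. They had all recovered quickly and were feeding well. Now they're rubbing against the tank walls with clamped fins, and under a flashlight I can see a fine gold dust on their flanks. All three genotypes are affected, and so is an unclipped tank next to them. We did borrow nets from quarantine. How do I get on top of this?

This is almost certainly velvet (Piscinoodinium), probably from the quarantine nets. Call your vet today, since it damages gills quickly. A skin scrape showing golden, oval, nonmotile cells confirms it.

Take both tanks off the system, aerate well and cover them, as the parasite photosynthesizes. With the vet, raise salt gradually to 3 to 5 g/L for at least two weeks at 28°C. Siphon daily, replace with equally salty water and monitor ammonia. Attached and encysted stages resist treatment, so continue a week beyond the last signs. If deaths continue, ask about copper, which needs careful dosing in soft water.

Bleach, rinse and dry the nets, alert quarantine, and flashlight every tank sharing water or equipment. Postpone further clipping, and secure the dbh line with surface-disinfected embryos from recovered fish.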